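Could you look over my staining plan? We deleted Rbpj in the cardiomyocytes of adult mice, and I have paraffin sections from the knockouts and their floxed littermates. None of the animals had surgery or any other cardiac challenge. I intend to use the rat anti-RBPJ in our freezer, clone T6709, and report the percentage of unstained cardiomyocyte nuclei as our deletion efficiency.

That percentage would probably overstate deletion, because control nuclei would also look negative. In sections, T6709 follows Notch activation, so unstressed adult heart stays nearly blank despite containing RBPJ. Use a total-RBPJ antibody, such as Cell Signaling's rabbit monoclonal D10A4. Score cardiomyocyte nuclei and calculate loss as 1 − (knockout positive fraction ÷ control positive fraction). Experience with these antibodies varies between labs, so first try both on adjacent control sections. Trust your counts only if control cardiomyocytes and the non-myocytes in knockouts show clear nuclear staining.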